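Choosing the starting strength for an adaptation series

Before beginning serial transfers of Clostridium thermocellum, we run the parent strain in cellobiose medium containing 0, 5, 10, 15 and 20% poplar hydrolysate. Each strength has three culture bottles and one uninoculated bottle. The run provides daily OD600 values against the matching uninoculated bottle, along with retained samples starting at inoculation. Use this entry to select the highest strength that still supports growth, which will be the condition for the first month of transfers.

1. Leave flat or negative curves unclassified at first. Both parent and tolerant strains can fade poplar liquor, which the uninoculated bottle cannot mimic. Fading may conceal modest growth and lead you to choose too weak a medium.
2. Read each mixed sample against water, centrifuge it, and promptly read the clear supernatant at the same dilution and path length. Calculate cell OD as the first reading minus the second. Do this for every bottle and day, because each has its own background. Repeat the cultures if stored samples have deteriorated.
3. Process the uninoculated bottles likewise, since precipitate would otherwise count as cells.
4. Check borderline strengths by cell counts or washed-pellet protein. Evidence for the fading is limited, and the subtraction needs checking with our liquor.
5. Confirm that the 0% bottles grew, to rule out a poor inoculum. Then start transfers at the highest strength where cell OD rose beyond replicate noise.
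6. Record how long the rejected strengths were watched, because lags can last more than a week.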